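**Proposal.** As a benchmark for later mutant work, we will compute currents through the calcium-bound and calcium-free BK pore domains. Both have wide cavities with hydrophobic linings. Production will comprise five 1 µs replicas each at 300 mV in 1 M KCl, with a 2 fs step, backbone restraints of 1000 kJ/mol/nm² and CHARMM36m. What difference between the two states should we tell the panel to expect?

**Review.** Your two samples will each be locked in their initial form. Where a difference emerges only as systems relax, locking them makes them look alike.

That applies here. The calcium-free cavity is roomy enough to remain hydrated until its helices move inward and expose more hydrophobic surface. As written, expect nearly equal currents, and a benchmark that wrongly suggests two open channels.

To see the difference, drop the restraints from production. Retain them for a 50 ns filling stage, then release both proteins completely for at least 200 ns at zero field, waiting for hydration and helix spacing to stabilize before starting the unrestrained replicas. Evidence on the size is narrow, but roughly a tenth of the open current is a reasonable expectation. Promise the panel a marked fall in both current and cavity water, allowing for some 10 to 30 waters to remain.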